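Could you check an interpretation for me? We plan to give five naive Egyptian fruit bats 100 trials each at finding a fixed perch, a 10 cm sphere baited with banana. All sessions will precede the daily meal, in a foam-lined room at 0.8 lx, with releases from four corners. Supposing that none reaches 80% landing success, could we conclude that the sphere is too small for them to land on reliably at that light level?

Poor appetite is the usual objection, but your bats will be working for fruit before they have been fed.

My concern is that your animals must acquire the task under the very restriction whose effect on performance you want to judge. Discovering where something is can take more information than returning to it. When the two are tested together, a failure to learn looks just like an inability to perform.

Here the restriction is the dim light. These bats probably learn a room by sight, which reaches farther than their sonar, and later rely on memory. Five failures could therefore lead you to blame the sphere, when the same bats might land on it reliably if they knew where it was.

Although the evidence is limited, naive Egyptian fruit bats can fail to learn a perch's location in light that is adequate once the place is familiar. Begin at about 28 lx, with the sphere in its final position, and train each bat to 80% success on two consecutive days. Then lower the light to 0.8 lx, move nothing, and retrain to the same criterion, counting landings that follow repeated approaches. Judge the sphere only after that stage.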